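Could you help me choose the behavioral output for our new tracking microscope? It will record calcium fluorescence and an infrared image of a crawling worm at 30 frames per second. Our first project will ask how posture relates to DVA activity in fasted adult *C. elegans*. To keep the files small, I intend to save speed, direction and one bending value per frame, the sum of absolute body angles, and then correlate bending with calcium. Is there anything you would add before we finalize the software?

Save the signed angles themselves, and make undulation and turning standard outputs beside the total. In fasted adults moving forward, DVA peaks are accompanied on average by a brief gain in undulation and a loss of turning. Total bending shows no clear change, most likely because the two offset each other, and correlations over a whole recording miss the association as well. Your proposed files would discard the information needed to recover it.

I would build the software in this order.

1. Store 24 signed angles between body segments per frame, on the same clock as the fluorescence. Include a flag for unreliable midlines, which coiled animals can produce.

2. Pool wild-type postures and obtain their principal components, the eigenworms. Fitting a set for each imaging line is workable, provided that groups you compare directly share one set.

3. Center each angle on its mean over time and project onto the eigenworms. Reconstruct from the first two and add the means back to get the undulation posture. The original posture minus this reconstruction is the turning posture.

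4. Export the sum of absolute angles for each of the three postures. Do not calculate turning amplitude by subtracting undulation amplitude from the total, because the amplitudes are not generally additive.

5. Use your speed and direction channels to restrict peak detection to forward crawling. DVA also becomes more active during reversals and pauses, so both must be excluded.

6. Align all three amplitudes to the same calcium peaks, and compare windows of one to two seconds on either side. Average within each worm, then run the statistics across worms. Have this run even when the overall correlation is negligible.

The result will describe how posture accompanies DVA activity, without telling you whether the neuron drives the change or senses it. That suits your first project, and 24 numbers per frame take little space, so write them into the file format now.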